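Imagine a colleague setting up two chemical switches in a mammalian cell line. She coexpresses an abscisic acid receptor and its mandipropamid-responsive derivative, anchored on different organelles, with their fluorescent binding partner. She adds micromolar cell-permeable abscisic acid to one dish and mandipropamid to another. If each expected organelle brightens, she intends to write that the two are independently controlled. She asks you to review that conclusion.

A quick sign-off would mistake two working switches for two independent ones. At micromolar doses, cell-permeable abscisic acid can weakly activate the engineered derivative, so one addition may drive both outputs. She should express the receptors singly with the partner and give each its own ligand, the other ligand and vehicle, matching her doses and timing. If abscisic acid leaks, the first adjustment to try is less ligand, starting around 200 nM and checking that useful recruitment remains. Withhold the claim until she has also confirmed selectivity in coexpressing cells.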